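If a fly neuron branches similarly with a blocker of synaptic release and with its inactivated version, a hasty reader concludes that release is irrelevant. But the control, disabled tetanus toxin light chain, can slightly alter branching too, possibly through residual activity, and conceal a subtle effect.

Likewise, nematodes may respond both to glucose and to L-glucose, its supposedly inert mirror image. Without water and sorbitol groups, a real sugar effect gets dismissed as osmotic. Two groups can agree because both have changed.

Exercise.

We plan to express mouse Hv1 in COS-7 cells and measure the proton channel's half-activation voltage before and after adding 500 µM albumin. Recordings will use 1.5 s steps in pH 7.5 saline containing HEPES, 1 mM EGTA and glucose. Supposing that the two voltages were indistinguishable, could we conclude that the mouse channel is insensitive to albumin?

Solution. Both measurements include an agent whose own effect is never measured. Should it drive the system as far as the treatment can, the readings will agree even though the treatment is potent. The EGTA saline stands where the disabled blocker and L-glucose stood, and the error would be to call a responsive channel insensitive. Unlike those controls, however, EGTA is also in the treated sample, so adding a cleaner baseline isn't enough. Albumin must be retested without it.

The conclusion is therefore unsupported. With Hv1 in HEK293T cells, chelator alone gives a shift near −40 mV, by an unresolved mechanism, and albumin gives no more. Whether this preparation behaves similarly needs checking. Record in saline free of chelator and added divalent ions, then with albumin, with 1 mM EGTA, and with both, keeping pH constant. Masking should appear as a shift with either agent and little extra with the pair. If albumin acts, separate metal removal from contact using a mutant with weakened zinc binding and a FRET assay that includes an unrelated protein of similar mass.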